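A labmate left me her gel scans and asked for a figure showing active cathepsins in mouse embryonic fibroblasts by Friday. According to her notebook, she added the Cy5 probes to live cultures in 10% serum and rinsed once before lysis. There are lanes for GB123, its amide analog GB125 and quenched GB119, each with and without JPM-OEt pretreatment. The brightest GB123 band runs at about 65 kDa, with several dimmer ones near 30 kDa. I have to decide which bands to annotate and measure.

My instinct is to measure the brightest band, but those cultures contained serum, and albumin runs right there. It picks up non-quenched probe with or without a warhead, and stays fluorescent through a denaturing gel. I should find that band strong in the GB125 lane too, unaffected by inhibitor, and faint with GB119. If so, I will mark it as probable albumin and exclude it, without blaming her reagents. My activity numbers will come from individual lower bands that fade with JPM-OEt and never appear with the amide.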